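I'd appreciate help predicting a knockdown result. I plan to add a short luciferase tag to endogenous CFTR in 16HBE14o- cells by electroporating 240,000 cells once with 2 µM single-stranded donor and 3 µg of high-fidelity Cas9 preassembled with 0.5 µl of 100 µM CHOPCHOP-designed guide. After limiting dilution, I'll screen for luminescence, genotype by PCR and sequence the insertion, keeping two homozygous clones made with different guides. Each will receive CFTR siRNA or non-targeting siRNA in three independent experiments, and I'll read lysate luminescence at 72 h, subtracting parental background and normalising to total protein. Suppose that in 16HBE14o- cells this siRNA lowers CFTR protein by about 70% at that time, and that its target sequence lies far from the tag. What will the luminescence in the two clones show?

Endogenous tagging assumes that the tagged allele is expressed and that its product behaves like the native protein. The first point deserves a thought in 16HBE14o-, because one CFTR allele carries an insertion of the immortalising SV40 construct and contributes little functional protein. A heterozygous clone could therefore be tagged on the wrong copy. Your luminescence screen and choice of homozygous clones cover that. CFTR is not abundant, but these cells should express enough for a luciferase readout well above parental background.

Cas9 could also leave mutations elsewhere. To change your result, these would have to substantially alter RNA interference or CFTR turnover. That is unlikely with a brief exposure to high-fidelity Cas9, and much less likely in both clones made with different guides. Each clone is also compared with itself, so differences in baseline expression cancel.

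The siRNA site remains intact, and the tag is translated from the same message as CFTR, so the signal should follow the protein. Expect background-subtracted, protein-normalised luminescence to fall by about 70% in both clones, to roughly 30% of the non-targeting control, even if their absolute brightness differs.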